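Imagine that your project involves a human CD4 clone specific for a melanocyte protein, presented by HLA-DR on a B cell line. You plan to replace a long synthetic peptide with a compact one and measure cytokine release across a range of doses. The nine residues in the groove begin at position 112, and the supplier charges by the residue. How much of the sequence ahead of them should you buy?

Start at 108, and keep all four residues before the core native, even if they overlap another register. You might think two would do, since they supply the standard backbone contacts. But with ovalbumin, I-Ad and the DO11.10 hybridoma, that economy makes the peptide about seven times less potent, and replacing the missing residues with glycines recovers only some of the loss. Whether HLA-DR behaves likewise is unsettled, so compare any shorter version on your clone, with identical ends. Unless it equals the longer one in both potency and maximum response, stay with 108.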